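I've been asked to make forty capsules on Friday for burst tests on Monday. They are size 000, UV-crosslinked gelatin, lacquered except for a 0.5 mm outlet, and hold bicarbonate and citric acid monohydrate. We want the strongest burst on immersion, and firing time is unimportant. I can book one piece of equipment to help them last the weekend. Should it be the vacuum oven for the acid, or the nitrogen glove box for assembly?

Both are meant to keep the powders quiet, but I also have to ask what each does to the speed of firing, because the outlet is soaking throughout. When a seal loses strength by the minute, the pressure it holds depends on how soon that pressure comes. A treatment that calms a reaction in storage can therefore cost force in use.

So speed matters even though nobody cares about the timing. The lacquer lets little water in, and the monohydrate's own water helps get the gas going. The oven would remove it, and the gelatin would probably be softer by the time it was loaded. I should expect only about 40% of the usual burst pressure, and on Monday I might put that down to ageing. Nor would I gain stability, since dried acid doesn't stop deterioration when the air is uncontrolled.

I'll book the glove box and leave the acid undried. Each capsule gets 420 mg of a 1.2:1 mix of bicarbonate and acid by mass. Mixing, filling and sealing with UV-curing glue will all happen at 15–19% relative humidity, and I'll close the foil pouches inside the box before heat-sealing them. They will spend the weekend in a drawer with no desiccant, because both desiccant and cold make shells brittle. I'll take five pressure traces on Friday and five on Monday, expecting a slower rise to a similar peak.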